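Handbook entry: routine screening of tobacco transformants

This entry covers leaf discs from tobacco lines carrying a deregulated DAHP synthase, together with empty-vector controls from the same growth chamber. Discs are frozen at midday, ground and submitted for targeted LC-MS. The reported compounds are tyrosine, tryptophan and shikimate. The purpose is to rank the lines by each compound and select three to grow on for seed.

Lines like these can accumulate arogenate, which becomes phenylalanine in unbuffered extracts. Measuring either of those compounds calls for a pH 10 partition and alkaline resuspension. Neither is on this panel, and the conversion produces none of the three targets, so use the ordinary water procedure.

1. Weigh 30–40 mg of powder while it is still frozen, because thawing lets metabolism resume.
2. Extract on ice for an hour in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline, which tracks handling losses.
3. Pellet the debris at 20,000 × g for 5 minutes at 4 °C so that it does not carry over.
4. Mix 175 µL of supernatant with 75 µL of chloroform and 135 µL of water, then spin again. This draws lipids and pigments away from the targets.
5. Freeze-dry a fixed volume of upper phase and redissolve it in 100 µL of 80% methanol, keeping samples comparable.
6. Quantify against authentic standards and normalise to norvaline and fresh weight, so that the ranking reflects tissue concentrations.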